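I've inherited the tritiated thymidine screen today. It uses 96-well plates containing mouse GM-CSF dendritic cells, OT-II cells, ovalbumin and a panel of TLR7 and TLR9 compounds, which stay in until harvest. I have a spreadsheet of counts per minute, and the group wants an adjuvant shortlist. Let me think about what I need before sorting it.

Low counts could reflect induced nitric oxide and PGE2 stopping division. Blocking NO synthase alone would leave PGE2 acting, so I'll replate with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both, dividing by each arm's antigen-only counts.

I mustn't treat the rescued order as the answer, either. I'll measure nitrite and PGE2 in drug-free wells, because compounds that induce less and suppress less may work better in animals. That connection is tentative, so my shortlist needs checking against day-eleven expansion in mice.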